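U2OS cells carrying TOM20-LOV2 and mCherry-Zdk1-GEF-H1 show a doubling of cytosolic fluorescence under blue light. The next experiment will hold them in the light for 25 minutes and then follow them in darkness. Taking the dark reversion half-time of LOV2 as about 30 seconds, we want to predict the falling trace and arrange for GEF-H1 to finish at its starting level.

Begin by changing the anchor: place moxBFP, with a coiled-coil linker on either side, between TOM20 and LOV2. The reason follows from what produces the falling signal.

Three minutes is six half-times, leaving 1/64 of the activated LOV2 unreverted. Fluorescence would follow only if mobile cargo promptly found every reverted anchor. The plain construct tends to aggregate, however, and GEF-H1 may stay largely cytosolic.

Let q be the fraction of released cargo that can be recaptured, at rate k. Adding the stranded and returning pools gives

F(t) = F_base + (F_lit − F_base)[(1 − q) + q exp(−kt)].

Photochemistry alone fixes neither q nor k, so fit both to each bleach-corrected trace over roughly half an hour of darkness. At the final plateau, q = (F_lit − F_end)/(F_lit − F_base). Verify that the mitochondria brighten again.

Even after the redesign, expect recovery in roughly half the cells, so image double your requirement and report failures separately. Evidence on the plain anchor is only qualitative, and any numerical prediction needs your own pilot.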